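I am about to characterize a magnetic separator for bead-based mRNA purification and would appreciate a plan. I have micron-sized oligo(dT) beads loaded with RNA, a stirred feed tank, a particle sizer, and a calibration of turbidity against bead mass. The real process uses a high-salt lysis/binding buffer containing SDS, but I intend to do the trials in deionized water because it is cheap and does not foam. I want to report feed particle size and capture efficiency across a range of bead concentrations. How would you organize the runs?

The customary approach treats water as the single-bead reference, and its flaw is that loaded oligo(dT) beads may not stay single there. Allow for growth to roughly 3–6 µm within minutes, increasing with concentration, even in a strongly stirred tank. In a buffer such as Tris with 0.5 M LiCl and 1% SDS, they stay at about 1.1 µm. Considering only salt screening leads you to the wrong liquid, and because larger particles are easier to catch, you would overstate efficiency.

Above all, then, run loaded beads in your real buffer and rate the separator on single beads. Plain carboxyl beads cannot justify using water, as they do not share this tendency to clump.

Begin by finding your sonication probe's output from how fast it heats water: P/V = ρ·cp·ΔT/Δt. Here ρ is density, cp is specific heat capacity, and ΔT is the rise over time Δt. Reset the feed ahead of every run, and after any storage, with one minute at about 50 kW/m³ for a 0.4 L portion. Aim for a median close to the single-bead size, and confirm that binding capacity is retained. Bound RNA may or may not remain intact, so check it if you need it.

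Next, stir your most concentrated feed, which will reveal instability earliest. Size it directly after sonication and at five-minute intervals, backing up the readings with microscopy.

Then record breakthrough curves while continuing to size the feed. Clumping lowers turbidity even when bead mass is unchanged, so it would invalidate your calibration as well as improve capture. Redo that calibration with dispersed beads in buffer. If the feed drifts, either sonicate again or model the distribution you actually measured.

Finish with separate checks in real lysate and in dilute wash and elution buffers. The guidance comes from a single bead type with purified RNA, and the roles of RNA and SDS are unproven. Unloaded beads and detergent-free buffer would help distinguish them.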